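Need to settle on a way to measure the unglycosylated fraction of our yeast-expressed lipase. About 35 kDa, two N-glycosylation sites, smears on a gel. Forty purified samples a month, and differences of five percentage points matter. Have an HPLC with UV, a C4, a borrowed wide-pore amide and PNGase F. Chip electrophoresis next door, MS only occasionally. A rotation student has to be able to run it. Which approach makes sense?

Use the amide column with UV. Glycans increase retention, so unglycosylated lipase should elute ahead of the smear, whereas C4 tends to overlap them and glycans distort chip results.

Start with 0.1% TFA, 80 to 50% acetonitrile over 25 minutes, 50 °C and 1 to 2 µL at 1 mg/mL. Finish with a water-rich wash to recover hypermannosylated forms. The student simply divides the unglycosylated area by total lipase area at 280 nm, where glycans don't absorb.

Locate that peak with a PNGase F digest and confirm it once by MS. Spike in fully digested material to prove you can see five-point steps, then run one control with every batch.

If it works, buy your own column. If recovery is poor, try the chip, validated with the same spikes.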